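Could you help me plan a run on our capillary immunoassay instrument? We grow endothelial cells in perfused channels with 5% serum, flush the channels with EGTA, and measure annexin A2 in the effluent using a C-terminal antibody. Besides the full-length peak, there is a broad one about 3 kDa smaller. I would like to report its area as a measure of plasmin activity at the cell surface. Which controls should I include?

Reporting that area now could credit plasmin with another enzyme's work. A chymotrypsin-like activity, probably from serum, can generate most of the shortened annexin A2. Plasmin's product is so close in size that your capillary may merge them.

Perfuse four sets of channels for up to 24 hours with no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, or both inhibitors from the outset. The combination is essential, because either drug alone leaves the other protease cutting. Include channels prestripped with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, since plasmin is more evident during recovery.

Overlay the traces on one from stripped-cell lysate. Narrowing or movement of the smaller peak suggests a surviving protease, while near disappearance only with both inhibitors supports two. Check your serum with a chromogenic chymotrypsin substrate, and assay the perfusate, because plasmin inhibition can increase annexin A2 release.

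This reasoning rests on qualitative blots of one endothelial line, so let your own traces decide before naming the peak.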